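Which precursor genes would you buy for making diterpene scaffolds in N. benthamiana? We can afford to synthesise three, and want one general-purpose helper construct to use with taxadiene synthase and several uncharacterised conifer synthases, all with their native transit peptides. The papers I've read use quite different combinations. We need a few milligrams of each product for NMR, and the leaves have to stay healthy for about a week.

I'd buy DXS, a plastid GGPP synthase and HDR, all with transit peptides. Your synthases will go to the plastid, so that is where to boost supply. DXS and GGPP synthase should give most of the gain, and the Coleus forskohlii pair is well proven in benthamiana. HDR, for which Arabidopsis is a reasonable source, can relieve a later bottleneck, although its benefit is less certain.

Papers using truncated HMGR often move both the GGPP synthase and diterpene synthase into the cytosol. That is a good fallback for poor producers, but means recloning without transit peptides. If you try it, include a helper-only control and compare full spectra, because truncated HMGR can raise a host compound that nearly coelutes with taxadiene and shares m/z 272 and 122.

Use different promoters and terminators to limit recombination and silencing, and keep the individual modules. Infiltrate four- to five-week-old plants with helper, synthase and p19 strains at an OD600 of about 0.2 each. Pilot with taxadiene synthase, with and without HDR, sampling on days five and seven. If leaves yellow or collapse, reduce the helper dose or harvest earlier.

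At 50 µg/g fresh weight and 50% recovery, 3 mg takes 120 g of leaf, so measure each yield before scaling up, ideally by vacuum infiltration.

Check the conifer sequences before ordering, too. Some may be monofunctional class I enzymes that need copalyl diphosphate, and these will look inactive unless you add a class II partner on a separate strain.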